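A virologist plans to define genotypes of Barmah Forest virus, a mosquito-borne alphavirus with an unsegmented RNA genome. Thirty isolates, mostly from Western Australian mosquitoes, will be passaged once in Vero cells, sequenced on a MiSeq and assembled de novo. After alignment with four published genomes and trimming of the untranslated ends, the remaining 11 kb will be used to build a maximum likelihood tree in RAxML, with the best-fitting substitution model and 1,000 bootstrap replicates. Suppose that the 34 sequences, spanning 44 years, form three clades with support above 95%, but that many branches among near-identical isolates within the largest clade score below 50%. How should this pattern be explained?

The obvious reading is that there are three distinct lineages, and that the largest contains isolates too similar for their branching order to be resolved. Bootstrapping resamples alignment columns. Deep branches backed by many substitutions appear in nearly every replicate, whereas a branch resting on one substitution is often lost, and one resting on none is arbitrary.

Recombination could undermine this, because a mosaic genome has no single correct place in a tree. To alter the genotypes, however, it would have to exchange substantial regions between clades. Such a sequence would tend to be pulled between its parents and weaken support for the main groups, yet all three exceed 95%. Successful recombination is also uncommon in alphaviruses, and exchange among near-identical isolates would move too few differences to change their genotype.

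The obvious reading therefore holds. The three clades are a sound basis for genotypes, and the low internal values reflect too few informative sites, consistent with recent spread from a common ancestor. Those weak branches should be collapsed and shown as unresolved.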